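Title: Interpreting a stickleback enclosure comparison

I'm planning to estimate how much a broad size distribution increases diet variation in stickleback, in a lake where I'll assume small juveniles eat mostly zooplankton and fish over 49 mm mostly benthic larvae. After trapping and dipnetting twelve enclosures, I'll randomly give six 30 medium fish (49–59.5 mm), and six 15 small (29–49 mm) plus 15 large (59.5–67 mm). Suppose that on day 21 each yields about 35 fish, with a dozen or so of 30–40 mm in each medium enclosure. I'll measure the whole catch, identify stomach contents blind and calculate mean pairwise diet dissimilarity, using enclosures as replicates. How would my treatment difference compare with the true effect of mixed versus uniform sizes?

Your medium fish start at 49 mm or more and cannot shrink to 30–40 mm, so those dozen fish were never stocked. Trapping and dipnetting can leave small juveniles behind, and netting that holds adults may admit juveniles that then grow inside. Mixed enclosures presumably gain them too, but there they blend in with your small class.

Their effect on your metric is large. Under your diet assumption, dissimilarity comes mostly from pairs containing one plankton feeder and one benthic feeder. You intended such pairs to make up none of the medium treatment and about 52% of the mixed one. With 12 small fish among 35, they make up about 46% of medium pairs. Mixed enclosures cannot rise much above half, and if they hold roughly 23 small and 12 large fish, they also sit at 46%.

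Recapture could blur diets too, since fish held in traps keep digesting and may eat bait. Prompt collection and preservation should keep that minor beside the loss of your size contrast.

Your difference will therefore badly underestimate the true effect and will probably be near zero, even if size strongly determines diet. Mark the stocked fish, use finer mesh with sealed bottoms, and clear enclosures until repeated passes catch nothing. Calculate dissimilarity from marked fish only. Excluding obvious strays afterwards would recover much of the contrast, but it cannot undo three weeks of their feeding, so a truly uniform treatment requires keeping them out.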